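Taken at face value, a count of Nissl-stained neurons can make high-dose gene delivery look gentler and less efficient than it is. According to my reading, some neurons making the most reporter lose that identifying stain, possibly because their protein synthesis suffers. What strikes me as general is that a strong enough effect can remove its own evidence.

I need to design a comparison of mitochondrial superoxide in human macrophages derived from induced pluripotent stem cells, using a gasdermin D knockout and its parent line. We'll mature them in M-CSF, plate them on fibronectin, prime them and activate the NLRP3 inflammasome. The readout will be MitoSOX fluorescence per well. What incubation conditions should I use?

My stimulus could likewise eliminate its best responders, pulling their group's value down. Parental macrophages that burst would correspond to the uncounted neurons, while knockouts should stay and contribute. I suspect I'd underestimate parental superoxide and wrongly rule out gasdermin D. The neurons can at least be found in another channel, whereas I must intervene before my cells disintegrate.

In infected mouse macrophages, glycine prevents that final rupture without disabling gasdermin pores. I'll try both lines, stimulated and unstimulated, with and without 5 mM, added an hour before activation and kept through staining, washing and reading. Protection needs verifying in these human cells: parental lactate dehydrogenase release should fall to roughly the knockout value. If it stays higher, I'll ease the stimulus. With release matched, I'll ask whether glycine exposes a stronger parental signal.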